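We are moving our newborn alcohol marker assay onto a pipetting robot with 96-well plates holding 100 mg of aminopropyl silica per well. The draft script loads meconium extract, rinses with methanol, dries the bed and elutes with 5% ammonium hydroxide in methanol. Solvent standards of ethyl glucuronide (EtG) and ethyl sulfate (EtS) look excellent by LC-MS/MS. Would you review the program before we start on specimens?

Your ammonia is dissolved in methanol, which will release meconium interferences that solvent standards cannot reveal. Replace that elution with four 1 mL dispenses, in this order.

First, collect EtS using 5:95 ammonium hydroxide (25% stock)/acetonitrile, which leaves EtG and interferences on the bed. Second, send 1% formic acid in methanol to waste, removing interferences while EtG holds. Third, rinse with methanol and dry. Fourth, collect EtG in another plate using 3% formic acid in methanol.

Evaporate the fractions unmixed. Plates may behave differently from cartridges, so assay each fraction from spiked meconium first.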